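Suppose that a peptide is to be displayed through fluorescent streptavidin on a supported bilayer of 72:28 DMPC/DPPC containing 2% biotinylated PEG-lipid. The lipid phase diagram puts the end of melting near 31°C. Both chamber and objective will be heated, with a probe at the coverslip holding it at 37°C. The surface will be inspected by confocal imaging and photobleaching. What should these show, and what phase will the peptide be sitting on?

Cooling by the objective is the familiar hazard, but here the objective is heated and the temperature is controlled at the sample. Less obvious is that the diagram describes the material before its last components go on. Close to a transition, a small addition can change which state is favoured, so a boundary measured without it may no longer apply.

Here the addition is streptavidin, and the margin is about six degrees. That alone doesn't predict the direction of any change. However, its relative neutravidin produces domains under 300 nm across in similar bilayers at 37°C. They are probably gel, and the mechanism is unknown. For streptavidin this is only a suspicion, but the planned tests can't dismiss it. Such domains are too small to resolve, and anchors travel around them. Expect even fluorescence and full recovery so long as the fluid stays connected, which could lead to a partly solid surface being recorded as wholly fluid.

The phase must therefore be assigned with the protein attached. Image the bare bilayer by atomic force microscopy at 37°C, in fields about 3 µm wide. Add streptavidin in the liquid cell at the working loading, wait about an hour, and image again. If patches appear, check that warming removes them reversibly, as it should for gel. Then compare diffusion with that on streptavidin-coated DMPC at 37°C, matching support, anchor fraction and loading. New patches with reproducibly slower diffusion point to obstacles within connected fluid. In that case, raise the DMPC content until it lies well inside the range where diffusion has levelled off.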